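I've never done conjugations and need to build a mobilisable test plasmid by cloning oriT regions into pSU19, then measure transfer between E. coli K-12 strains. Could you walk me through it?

You need a donor carrying both your pSU19-oriT plasmid and a helper that recognises that oriT, plus a recipient with its own selectable marker. I'd start with the RP4 oriT, donor S17-1 (chromosomal RP4 transfer genes) and nalidixic acid resistant DH5α as recipient. Other oriTs, such as those of F or R388, need their matching helper.

1. Amplify the oriT with its nick site and adjacent protein binding sites, usually 300 to 500 bp. Clone it into the polylinker, select on 25 µg/ml chloramphenicol and sequence it. If you put two oriTs in one plasmid, use about 10 µg/ml throughout, checking that this suppresses plasmid-free cells. With such constructs, higher doses can select for the host element IS10 inserted just upstream of cat, probably because it boosts resistance. Digest those preps and reject any with a backbone of 3.6 kb instead of 2.3 kb.

2. Transform the donor with the construct and, separately, empty pSU19 as your negative control. Include a known mobilisable plasmid if available.

3. Grow donor and recipient overnight with their own antibiotics, then dilute 1:50 and grow to an OD600 of about 0.5.

4. Wash 1 ml of each twice in plain LB, since residual antibiotic will inhibit the partner. Mix, pellet gently and resuspend in 50 µl.

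5. Spot onto a 0.22 or 0.45 µm filter on warm LB agar and incubate for one hour at 37 °C. Treat each parent alone the same way.

6. Vortex the filter in 1 ml saline and make tenfold dilutions down to a millionfold.

7. Plate on chloramphenicol plus 20 µg/ml nalidixic acid for transconjugants, and chloramphenicol plus 50 µg/ml streptomycin for S17-1 donors. Spotting 10 µl of every dilution finds the countable range cheaply.

8. Report transconjugants per donor from three independent cultures, keeping mating time and cell ratio constant.

Neither parent should grow on the transconjugant plates, and a working oriT should exceed empty vector by several orders of magnitude. If transfer is poor, check the helper match, then extend mating to four hours. Keep to solid surfaces for RP4 and R388, whereas F also mates well in unshaken broth.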